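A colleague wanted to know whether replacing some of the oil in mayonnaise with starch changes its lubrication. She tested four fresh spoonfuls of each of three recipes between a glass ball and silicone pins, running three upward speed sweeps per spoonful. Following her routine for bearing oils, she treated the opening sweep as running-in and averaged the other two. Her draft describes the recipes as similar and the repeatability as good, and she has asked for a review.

The comparison should be redone with the sweeps she left out. Mayonnaise is an emulsion, and sliding may fuse its droplets into an oil layer that stays on the surfaces. Sweeps two and three could agree simply because both measure broken mayonnaise. Since recipes break to different degrees, those sweeps can understate both friction and the effect of starch.

For each recipe, she should average the four opening sweeps speed by speed and present that Stribeck curve, with its standard deviation, as the main result. The second and third sweeps should each have their own mean curve.

To assess shear stability, she can calculate (μ₁ − μ₃)/μ₁ per spoonful from the low-speed friction peaks of sweeps one and three. She should also examine the unsmoothed opening sweeps for a dip, beyond which the sample may already be altered.

This explanation is inferred mainly from curve shapes in model cheese spreads, so it needs checking in mayonnaise. Microscopy before and after sliding can reveal merged droplets. If a stable Newtonian oil drifts similarly on new pins, she should condition and clean the pins before loading food.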